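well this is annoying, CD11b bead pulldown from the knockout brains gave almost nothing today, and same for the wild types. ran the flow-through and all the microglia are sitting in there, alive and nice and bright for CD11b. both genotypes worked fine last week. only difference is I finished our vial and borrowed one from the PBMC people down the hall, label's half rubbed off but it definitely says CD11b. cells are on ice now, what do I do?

Keep the flow-through, because you can very likely rescue this. The borrowed vial is probably a human-specific CD11b reagent that doesn't bind mouse cells. Some CD11b beads recognize both species, but coming from a PBMC lab and failing on both genotypes makes this the main suspect. It could also be expired, previously frozen or meant for another magnet system. Send the owners a photo and ask for the product details, but don't spend more cells testing it.

The simplest rescue is to borrow beads confirmed to work on mouse CD11b with your system. Pool each animal's flow-through and washes, spin at 300 g for 10 minutes at 4°C, and resuspend in cold PBS with 0.5% BSA. For Miltenyi beads, the usual amounts are 90 µl of buffer and 10 µl of beads for up to ten million cells, with 15 minutes in the fridge. Wash, filter and run over a fresh column, checking that it is seated properly in the magnet. Try a small aliquot first and keep every fraction.

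If nobody has those, stain with your working CD11b antibody in PE, APC or biotin and capture with the matching anti-fluorochrome or anti-biotin beads. That is also the better route if you already stained the whole flow-through, since the antibody may block CD11b beads. Mouse CD45 beads are another option, though they also collect other leukocytes. If a sorter is free, sort live CD11b-positive, CD45-low to intermediate cells through a 100 µm nozzle, checking that the gate fits the knockouts. That is the best choice if purity matters most.

The cells should tolerate a few hours on ice, but finish today, treat both genotypes identically and note the delay, especially for RNA work. If you only need flow data, skip enrichment and stain what you have. If nothing is available for sorting, staining and fixing the cells will at least save a flow experiment for tomorrow.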